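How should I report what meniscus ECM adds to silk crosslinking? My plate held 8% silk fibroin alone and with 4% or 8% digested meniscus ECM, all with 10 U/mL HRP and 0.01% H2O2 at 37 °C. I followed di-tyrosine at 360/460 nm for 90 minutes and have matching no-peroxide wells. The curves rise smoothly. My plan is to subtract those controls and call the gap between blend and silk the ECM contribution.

That gap could misstate ECM's contribution, because it mixes new fluorescence with lost background. With HRP and peroxide together, ECM tends to dim for around ten minutes, more deeply at higher peroxide doses. Your no-peroxide wells miss this, and silk's rise can mask it.

Repeat the plate, adding 4% and 8% ECM alone with both reagents, plus ECM without HRP for drift. Read before peroxide, right after, and at least every five minutes. F(0) is the pre-peroxide read, or the next one if dilution matters.

Find when each averaged ECM trace bottoms out, tmin. From there, compute E(t) = F(t) − F(tmin), and report D = F(0) − F(tmin) separately. Zero silk and blends at F(0), then plot each blend against silk plus E(t).

They may not match. An excess could mean silk–ECM crosslinks or a smaller drop in silk's presence, and this assay cannot separate them. If adding D to a blend's plateau changes your conclusion, call it unresolved.

Evidence for the dip is limited, so measure yours. If there is none, subtract baselines normally.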